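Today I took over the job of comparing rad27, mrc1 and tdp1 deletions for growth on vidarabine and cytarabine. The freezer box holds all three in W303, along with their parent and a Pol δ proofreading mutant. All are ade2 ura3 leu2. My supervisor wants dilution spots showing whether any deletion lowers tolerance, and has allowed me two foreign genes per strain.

What stops these drugs working in ordinary yeast? They have to enter and then be phosphorylated. If I pour defined plates leaving out thiamine, adenine, uracil and leucine, entry takes care of itself, and adding the first phosphate is the main barrier. So both of my genes should be kinases. Choosing hENT1 would cost me one of them and could leave vidarabine barely active.

That means human adenosine kinase under the TEF1 promoter and human deoxycytidine kinase under the ADH1 promoter, together at LEU2. The insertion fixes only the leucine requirement, so ade2 and ura3 need their own repairs.

I will spot threefold dilutions, try 10–20 μM first and follow growth for five days, with a kinase-free strain alongside. A usable dose must hold back the engineered proofreading mutant while the engineered parent grows. Blots for both enzymes will tell me whether an apparently sensitive deletion simply expresses more.

I expect ADK to activate vidarabine and DCK cytarabine, but that is inferred from substrate preferences. I would need single-kinase strains to claim that each is essential.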